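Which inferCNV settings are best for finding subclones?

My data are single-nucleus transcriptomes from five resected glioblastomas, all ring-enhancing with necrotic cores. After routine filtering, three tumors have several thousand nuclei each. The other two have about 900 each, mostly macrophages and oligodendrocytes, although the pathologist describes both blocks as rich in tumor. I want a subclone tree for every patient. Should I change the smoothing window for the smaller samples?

First check whether your filter removed the cancer. Routine pipelines often reject nuclei above 5% mitochondrial counts. In a necrotic tumor, that signal can come from death that preceded surgery, and the rejected nuclei may include most of the malignant ones. No smoothing window can recover an absent clone.

Go back to the matrix before that filter, keeping ambient correction, doublet removal and count floors. Calculate 100 × mitochondrial UMIs / total UMIs and exclude only values above roughly 50%. Run SCTransform with that percentage regressed out, then cluster. If a mitochondria-rich cluster remains, subcluster it and run inferCNV against nonmalignant nuclei. Chromosome 7 gain with chromosome 10 loss would point to your missing tumor.

Next, ask where the damage happened. Good RNA integrity argues against degradation, but cleaved caspase-3 in neighboring sections is more persuasive because staining bypasses nuclear isolation. Retain supported populations and discard gene-poor clusters with no identity.

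The 50% figure is a lightly validated precedent from thyroid cancer, so build your trees both with and without the recovered nuclei.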